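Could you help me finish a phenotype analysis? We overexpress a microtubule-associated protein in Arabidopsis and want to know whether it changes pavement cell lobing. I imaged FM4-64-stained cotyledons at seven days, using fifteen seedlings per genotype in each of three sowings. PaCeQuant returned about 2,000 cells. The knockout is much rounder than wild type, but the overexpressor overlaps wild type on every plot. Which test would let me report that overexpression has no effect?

No test on that table can establish it yet. PaCeQuant may segment large, strongly lobed cells less successfully than simple ones. If overexpression creates such cells, losing them drags the line toward wild type, and collecting more output only makes the biased estimate more precise. Round knockout cells are easy to detect, so their separation offers no reassurance about increased lobing.

Here is my plan, using your existing images.

Begin by displaying the detected boundaries over the originals. Record, by genotype, how many whole, sharply focused cells were skipped or fragmented, and whether they tend to be big and lobed.

Put most of your effort into an independent sample. Have a colleague code the filenames, run a line from corner to corner of every field, and outline in ImageJ each whole, focused cell it touches. About 60 to 100 cells per genotype per sowing, spread over your fifteen seedlings, is workable.

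For each outline, obtain area, circularity as 4π × area / perimeter², and solidity as area / convex hull area. Both ratios generally fall as lobing increases.

Next, plot traced and automated distributions together for each genotype, looking for missing large or low-circularity cells. The line itself oversamples large cells, so also ask whether the traced cells PaCeQuant missed differ from those it found. Different values for the same cells indicate a difference in boundary drawing.

Then calculate overexpressor minus wild type by each method, with seedlings as replicates. Report the traced values if the answers diverge or detection varies with shape. Avoid a constant correction factor, because the discrepancy can be nonlinear.

Finally, claim unchanged lobing only if the traced confidence interval excludes an effect you would care about. Keep automated lobe counts, widths and any PCA, stating that they cover detected cells only.

Support for this explanation is limited and largely visual, and your overexpressor may truly be normal. If nearly every eligible cell is correctly outlined and the methods agree throughout the shape range, use your original table.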